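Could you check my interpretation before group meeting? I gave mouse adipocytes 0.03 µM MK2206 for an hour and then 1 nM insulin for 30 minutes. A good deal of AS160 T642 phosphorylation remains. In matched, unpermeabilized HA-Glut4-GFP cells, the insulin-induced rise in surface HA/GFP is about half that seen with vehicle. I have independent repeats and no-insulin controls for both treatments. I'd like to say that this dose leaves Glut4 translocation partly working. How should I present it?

Report the surviving surface response: divide insulin's increase over drug alone by its increase over vehicle alone, and show the mean and spread across repeats. Your reading of partial inhibition is right.

Trouble arises when surviving function is inferred from phospho-T642, which can linger after MK2206 has abolished translocation. You measured surface Glut4 directly, so go ahead, with the blot as supporting data. Labs differ on how closely these readouts agree, so display yours side by side and check that each repeat supports your statement.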